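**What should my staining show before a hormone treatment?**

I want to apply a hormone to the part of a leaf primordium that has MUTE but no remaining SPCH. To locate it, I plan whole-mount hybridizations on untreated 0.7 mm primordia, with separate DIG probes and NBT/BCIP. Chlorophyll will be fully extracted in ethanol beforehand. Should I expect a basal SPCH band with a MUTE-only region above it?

**Best answer**

Green pigment masking the stain is the usual worry, but your extraction removes it. Notice instead that you'll choose a target by what fails to appear there. Blank areas only show that signal is below a method's threshold, and widely spaced sources are easily lost even when a cluster nearby is obvious. You could end up treating SPCH cells unknowingly and attributing their response to a later stage.

So you may well see that picture without its being true. Colorimetric hybridization can miss individual SPCH cells above the basal band, probably through weaker sensitivity, and tissue expressing both genes then passes as MUTE-only. Support for this is limited and species differ, so I can't predict how much of your region would be affected.

Keep the probes separate, but locate the boundary with tyramide fluorescence. Quench endogenous peroxidase, block, and follow mouse anti-DIG with a peroxidase-conjugated secondary and Alexa Fluor 488 tyramide. Check that sense controls remain blank. After two days in ClearSee with 1% Calcofluor White, examine confocal stacks out to the apex, and choose your treatment site only once you've plotted the outermost SPCH-positive cells.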